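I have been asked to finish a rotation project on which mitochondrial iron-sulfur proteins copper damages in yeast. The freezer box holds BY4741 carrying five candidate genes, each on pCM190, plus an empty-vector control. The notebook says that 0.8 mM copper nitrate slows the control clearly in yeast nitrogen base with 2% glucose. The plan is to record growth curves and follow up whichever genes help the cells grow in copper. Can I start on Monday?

The first thing to settle is whether these cells could show a benefit from extra protein. That becomes a problem in a host with robust mitochondria, such as W303, where spare capacity may make additional copies redundant. It also arises in mutants lacking Sod2 or methionine sulfoxide reductases, where protection can vanish or turn into harm.

These transformants are BY4741. That strain already has a defect in the respiratory regulator Hap1, and its antioxidant genes are in place. Neither concern applies, so I will run the plan as written.

I will leave out doxycycline, dilute exponential cultures to OD600 0.1, and follow growth at 30°C with and without copper in three independent experiments. Each growth rate is ln(2) divided by doubling time. I will compare it with empty vector and also divide any gain by the fold overexpression from qRT-PCR. Genes that help will go on to the usual follow-up, including iron-55 labeling to see whether copper really strips iron from their proteins. I can streak the strains today.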